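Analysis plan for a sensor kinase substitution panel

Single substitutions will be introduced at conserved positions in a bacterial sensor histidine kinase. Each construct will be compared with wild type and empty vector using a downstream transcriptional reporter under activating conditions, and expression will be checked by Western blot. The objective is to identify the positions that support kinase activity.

No position will be declared unimportant from reporter data, since a largely disabled kinase can produce full output. Blots and added replicates cannot detect this. We will purify variants, prioritizing those with normal output, and measure [γ-32P]ATP autophosphorylation at least three times alongside wild-type and phosphoacceptor-alanine controls. Activity will be the linear-range slope of background-subtracted label per protein, relative to wild type. Values confidently below a cutoff outside wild-type variation, provisionally one half, will mark a position as important despite normal output. Borderline or unassayed variants will remain unresolved.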